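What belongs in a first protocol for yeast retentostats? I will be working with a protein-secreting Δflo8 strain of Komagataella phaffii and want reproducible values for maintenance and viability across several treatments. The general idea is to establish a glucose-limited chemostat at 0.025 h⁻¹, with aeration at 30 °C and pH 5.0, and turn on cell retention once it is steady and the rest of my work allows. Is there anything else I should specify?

Retentostat data come from two consecutive cultures. The chemostat supplies the starting cells, and then a filter keeps them in the fed reactor, where they accumulate until most of the glucose goes toward staying alive. You fit maintenance from that buildup of viable biomass, so the result reflects the cells that the first stage handed over.

With your strain, the length of that first stage matters. Let it run for 18 days instead of 12, and maintenance in the second stage nearly doubles, while viability and biomass yield decline. Both durations are past the customary five volume changes, so “steady, then whenever convenient” is too loose a rule.

Specify an end date before you inoculate. Allow about 12 days of chemostat, verify steady state, and turn on retention. Under your conditions, that start keeps viability high for four weeks. Use the same duration for each treatment, and analyze any late run on its own so that waiting is not mistaken for a treatment effect. Put “switch at about 12 days” in the protocol next to temperature and pH.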